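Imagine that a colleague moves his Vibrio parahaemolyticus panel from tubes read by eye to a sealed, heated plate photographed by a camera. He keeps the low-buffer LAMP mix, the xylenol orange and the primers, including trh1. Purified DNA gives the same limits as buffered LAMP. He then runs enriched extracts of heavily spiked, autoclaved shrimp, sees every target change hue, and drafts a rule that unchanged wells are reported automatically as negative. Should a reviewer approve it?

The rule needs more support, because the camera still depends on the dye turning. In spiked, autoclaved shrimp, a trh1 primer set can amplify while xylenol orange shows no clear change. Colour can need around a thousand times more starting bacteria than buffered LAMP or qPCR, although the gap on his plate has to be measured. Heavy spikes, purified DNA and well-behaved neighbouring targets can all leave it unnoticed.

He should prepare replicate shrimp portions at 0, 1, 10, 100, 1,000 and 10,000 CFU per 2.5 g, then enrich and extract them as he will in routine use. Each extract should go both onto the plate and into qPCR or buffered LAMP (20 mM Tris-HCl, 65 °C, 75 min), giving a pair of detection limits for every target.

Approve automatic negatives only for targets that agree with the reference on these spikes and on naturally contaminated samples. Have the software flag unchanged wells for reference testing whenever the target falls short, or is still unvalidated and a decision rests on it.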